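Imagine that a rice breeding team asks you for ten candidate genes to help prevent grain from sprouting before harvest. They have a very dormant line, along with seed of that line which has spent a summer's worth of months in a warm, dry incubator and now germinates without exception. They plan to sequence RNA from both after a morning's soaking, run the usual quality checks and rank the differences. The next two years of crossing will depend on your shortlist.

Before you rank anything, predict RNA quality separately for the two groups. Take the dormant seeds' RNA Integrity Number, or RIN, and knock off about two for the afterripened ones. Eight or nine becomes six or seven. Then try a few extractions, because this rule of thumb has a narrow base and your line may differ.

You may object that those seeds all germinate. They do, but that doesn't promise intact RNA, and you can't rely on soaking to bring the score back. Warm storage probably damages ribosomal RNA, and seeds heading toward germination also break down stored transcripts, though neither explanation is proven.

Now think about your shortlist. If the facility rejects everything under seven, you may have no comparison left. So ring them beforehand, agree on about six, and choose one forgiving library method for every tube.

Next, extract both groups on the same bench on the same day. When the dormant controls look good and the stored replicates are all similarly lower, you are probably seeing the treatment, and another extraction won't help much. Worry when the controls fall too, when replicates jump around, or when you are well under six.

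Couldn't software correct for RIN? The trouble is that low RIN and lost dormancy belong to the same samples, so your best candidates could vanish with the correction. Give yourself another comparison by keeping some seeds wet for several days, too cold to germinate.

When the reads arrive, count the expressed genes, inspect the most abundant transcripts and cluster the samples. If the first two barely move and only one of your low-RIN groups splits away, degradation probably isn't behind the split. Any single gene could still be biased.

Finally, hesitate before giving those ten places to fermentation and respiration genes. They may be helping the seed recover from storage, and your breeders asked about dormancy.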